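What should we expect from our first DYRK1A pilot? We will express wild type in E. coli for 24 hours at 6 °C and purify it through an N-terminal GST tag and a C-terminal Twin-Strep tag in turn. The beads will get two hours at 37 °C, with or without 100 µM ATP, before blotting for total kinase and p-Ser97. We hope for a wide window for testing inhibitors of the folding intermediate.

Truncated protein is the common worry with bacterial kinases, but selecting for a tag at each end enriches for full-length chains.

Consider, though, that you want one condition to stop the final step of a sequence while leaving all the earlier ones complete. Nothing guarantees that it will discriminate. Where it doesn't, the product lacks both the feature you mean to measure and the means of acquiring it.

Here the final step is Ser97 phosphorylation, and it appears to depend on a tyrosine in the activation loop being phosphorylated first. Growth at 6 °C may restrain both. That explanation is unproven, but the outcome is known: expect little p-Ser97 in either lane. ATP will shift the kinase band, which could persuade you that the reaction has worked and the antibody has failed. In fact you will have no window.

Add a phosphomimetic construct to the pilot. Y319E expressed at about 6 °C starts low in p-Ser97 and gains it with ATP, and so does Y319D. Tyr321 must stay as it is, since acidic substitutions there lead to aggregation. Keep your tags, induce with 1 mM IPTG for the same 24 hours, purify cold, and apply no phosphatase. Run both proteins with and without ATP, treating wild type as the negative control. Go on to inhibitors when the mutant alone shows a clear rise.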